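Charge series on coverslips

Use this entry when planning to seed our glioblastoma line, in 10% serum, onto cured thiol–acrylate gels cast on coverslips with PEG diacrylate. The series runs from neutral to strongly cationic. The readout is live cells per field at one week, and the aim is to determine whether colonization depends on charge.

1. Prepare rinse-only and treated coverslips of every formulation, including neutral, because rinsing alone makes charge appear essential.
2. Dialyze the treated set in water for several days, then soak it for 1 hour in 70% ethanol. For unknown reasons, this brings neutral gels up roughly tenfold in one-week live counts, level with highly charged gels.
3. Wash everything three times in PBS, equilibrate in medium for 1 hour at 37°C, and seed together, so that only treatment differs.
4. Compare the charge gaps, since lines and gels may vary. If treatment closes the gap, adopt it throughout.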